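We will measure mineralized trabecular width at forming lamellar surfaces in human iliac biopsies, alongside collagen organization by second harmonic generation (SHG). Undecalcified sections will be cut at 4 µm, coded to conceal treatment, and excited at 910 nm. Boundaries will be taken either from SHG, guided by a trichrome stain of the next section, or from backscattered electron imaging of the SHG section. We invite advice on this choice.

Review: Observer bias, the customary objection, is met by the coding. However, the first option traces one constituent to measure another, with only a different slice as a check. A thin layer containing just the traced constituent gets included, and differences between slices hide the mistake.

Here that layer would be deep osteoid. In comparable sheep sections it outshines mature bone despite far fewer fibrils, perhaps because mineral suppresses the signal. Human tissue may behave likewise. If so, apparently solid bone would add roughly 8 µm per affected surface, and a treatment that increased osteoid could seem to add mineralized width.

Please adopt the second option, allowing for osteoid being the brighter tissue when setting the gain. Register each image pair by osteocyte lacunae, as backscatter may miss the osteoid's edge. Check whether the bright band falls outside the mineral, which would show that the ordering holds in your biopsies, and measure width between the mineral boundaries.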